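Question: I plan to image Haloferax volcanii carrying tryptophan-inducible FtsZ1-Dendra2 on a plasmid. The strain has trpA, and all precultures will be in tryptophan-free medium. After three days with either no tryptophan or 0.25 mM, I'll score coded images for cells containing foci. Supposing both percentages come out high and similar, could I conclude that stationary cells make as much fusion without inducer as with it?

Best answer: Most people would suspect tryptophan carryover, but your precultures have none to carry over.

The weak point is judging an "off" state with an all-or-none score. Repression usually lets something through, and when a little product triggers the whole response, off resembles on. In baker's yeast, a leaky promoter driving a cassette-removing enzyme probably makes enough to strip cells of their drug resistance, so correct clones struggle in selective broth.

Your promoter leaks in stationary phase, and FtsZ1 probably gathers that small supply into visible spots. Reading equal percentages as equal amounts could overestimate the uninduced foci about tenfold.

So no, you couldn't. Even at matching frequencies, uninduced cells typically contain several small, faint spots, and induced cells one large focus around ten times brighter. Use one exposure that saturates neither, subtract background from each cell's mean intensity, and plot the values logarithmically beside plasmid-free cells. Also follow regrowth for 18 hours. Expect the faint spots to be gone by 12, and treat bright ones that outlast them as probable aggregates.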